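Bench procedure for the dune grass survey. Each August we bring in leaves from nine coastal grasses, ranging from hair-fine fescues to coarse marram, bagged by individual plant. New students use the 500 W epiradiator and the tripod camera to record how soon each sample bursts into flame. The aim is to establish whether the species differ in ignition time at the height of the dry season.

1. Install the 2-mm mesh about 1 cm above the disc, and load leaves only onto it. Fine blades dropped on the disc can flame instantly, erasing differences that extra runs are unlikely to recover.
2. Take a thermocouple reading at the bare mesh, aiming for 370–400 °C with 0.1 m/s of upward airflow. This milder exposure should give you around 1–4 s to time.
3. Weigh out 0.2 g of 2-cm segments. Tiny portions may not catch, and large ones make pile depth matter.
4. Rehearse with dry fescue and fresh marram, because the settings are only lightly tested. Lift the mesh if fescue flames straight away, and bring it closer if marram just smoulders. Use the final position for everything.
5. Record at 25 frames per second and count from placement to flame. Even the shortest delay must comfortably exceed loading time to be meaningful.
6. Burn sealed fresh leaves within 48 hours, and matching leaves after at least 48 hours at 70 °C. The pairing shows how much of a species difference comes from water.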